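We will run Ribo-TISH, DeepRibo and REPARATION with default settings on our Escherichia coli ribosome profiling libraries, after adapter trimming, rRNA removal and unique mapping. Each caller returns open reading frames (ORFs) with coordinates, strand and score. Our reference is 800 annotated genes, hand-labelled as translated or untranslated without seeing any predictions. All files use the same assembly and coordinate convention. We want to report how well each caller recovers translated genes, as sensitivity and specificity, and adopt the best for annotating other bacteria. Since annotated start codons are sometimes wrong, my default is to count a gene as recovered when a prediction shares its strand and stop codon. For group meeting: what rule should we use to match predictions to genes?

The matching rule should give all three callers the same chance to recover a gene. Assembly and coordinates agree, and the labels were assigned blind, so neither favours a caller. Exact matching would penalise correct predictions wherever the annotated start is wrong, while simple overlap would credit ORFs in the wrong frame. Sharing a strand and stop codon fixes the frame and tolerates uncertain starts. That tolerance has no limit, though, so I should ask what the poorest prediction earning full credit would look like. It would be a few codons running from an internal start to the gene's stop. A caller producing only such pieces could tie with one producing whole genes, and you would discover the difference after adopting it for a genome with no reference.

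Nothing in your design reveals whether any of the three behaves this way. Experimental evidence, still thin, indicates that Ribo-TISH mostly calls short nested pieces of bacterial genes, while DeepRibo and REPARATION generally get close to full length. Weak triplet periodicity in bacterial reads may contribute, though that explanation is unproven. The default would thus probably flatter one caller much more than the others.

I would keep the shared strand and stop to secure the frame, and also require the overlap to span at least 70% of both gene and prediction. The exact figure is a practical choice, and it still lets a 300-codon gene match a call starting 90 codons late. Use that rule for both sensitivity and specificity. To see whether truncation affects your libraries, plot predicted length over annotated length for each caller's stop matches, where fragments will pile up far below one.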